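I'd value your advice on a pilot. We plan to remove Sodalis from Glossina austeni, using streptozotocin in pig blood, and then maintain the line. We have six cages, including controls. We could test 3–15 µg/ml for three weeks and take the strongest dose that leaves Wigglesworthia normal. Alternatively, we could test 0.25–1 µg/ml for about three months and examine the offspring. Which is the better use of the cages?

The quick design picks a winner by an indirect measure of safety, and finishes before the animals have had to breed twice. Such screens tend to favour excessive doses, since injury that bypasses the chosen marker, or appears late, never counts against a candidate. With Wigglesworthia as your marker and only about one deposition in view, you might well select 15 µg/ml and commit your stock to a sterilising treatment.

Take the longer route. Your entire upper series falls within 2.5–20 µg/ml, where G. morsitans morsitans keeps its Wigglesworthia but undergoes ovarian atrophy and bears nothing after the first cycle. The likeliest reason is that streptozotocin harms the fly itself. On an uninterrupted 0.5 µg/ml, that species goes on reproducing and yields young lacking Sodalis. This comes from one colony on horse blood, so your pilot must establish whether G. austeni on pig blood behaves alike.

Set up 0.25, 0.5 and 1 µg/ml beside untreated controls, dosing every meal from emergence. Score larvae per surviving female for a minimum of two cycles. If a cage stops depositing, inspect the ovaries and measure Wigglesworthia to help separate toxicity from symbiont loss. Screen offspring from every cycle, and choose the weakest dose that clears them while births continue.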